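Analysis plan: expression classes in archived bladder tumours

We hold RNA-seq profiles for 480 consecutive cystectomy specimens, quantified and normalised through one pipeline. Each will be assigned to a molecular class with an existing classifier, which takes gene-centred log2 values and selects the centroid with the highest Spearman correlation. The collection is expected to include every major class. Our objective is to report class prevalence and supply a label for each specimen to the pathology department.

Genes should be centred on an equally weighted average of class means, estimated from the entire collection. Medians from a random subset will serve only to start the process. Where classes overlap, small sampling differences in those medians decide borderline assignments, even when the subset is large.

An initial classification of all specimens will use medians from 100 randomly sampled cases. We will then compute m(g,k), the mean log2 expression of gene g among all specimens initially placed in class k. With K classes, the centring value will be r(g) = [m(g,1) + … + m(g,K)] / K. This draws on every specimen while preventing prevalent classes from setting the centre. Final labels will come from subtracting r(g) from the original values and reapplying the classifier. We will confirm beforehand that no major class is empty.

Support for this procedure comes from breast cancer, so its value here needs checking. We will run ten independent starts and report pairwise agreement before and after recentring. Prevalence tables will identify specimens with changing labels or narrow correlation margins. Agreement will be interpreted as reproducibility only.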